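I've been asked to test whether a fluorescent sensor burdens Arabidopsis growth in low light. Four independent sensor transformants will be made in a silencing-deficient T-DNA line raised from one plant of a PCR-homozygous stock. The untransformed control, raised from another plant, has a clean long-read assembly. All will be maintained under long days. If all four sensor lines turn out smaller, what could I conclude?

The sensor might disrupt a gene where it lands, but that would hardly explain four independent events.

Their independence stops at the host, though. Replicates with one founder all inherit its peculiarities, and a control with another founder may lack them despite an identical genotyping result.

My four lines could therefore be small because of something beside the host's original T-DNA. I'd call the sensor harmful and abandon a usable tool.

Sublines of one homozygous stock can differ by a large rearrangement at that position, probably because the stock was never structurally uniform. I don't know the odds here, but the control's assembly can't clear the host, and nor can good long-day growth. I'll record the founders, get long reads from each line in the generation tested, and assemble the shared locus separately. I'll also look for elevated depth across several hundred kilobases on each side. Before blaming the sensor, I'll see whether the defect recurs in a host with an independent allele of the silencing gene.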